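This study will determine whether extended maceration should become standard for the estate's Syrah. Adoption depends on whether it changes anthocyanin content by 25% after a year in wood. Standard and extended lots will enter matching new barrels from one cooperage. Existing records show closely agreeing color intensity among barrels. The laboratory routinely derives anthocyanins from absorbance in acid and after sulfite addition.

The usual first choice would be three barrels per treatment and a t test, justified by the uniform color. However, color intensity can have a coefficient of variation (CV) near 3% while anthocyanins obtained by subtraction reach 30–50%. A real maceration effect would probably go undetected.

We will therefore begin by assaying individual barrels of similar year-old Syrah by both the routine procedure and liquid chromatography. Chromatography, like the pH-differential assay, can give CVs of 3–10% in other wines. Support for that range is limited and the gap is unexplained, so we will not assume it applies here.

Using the selected assay's CV, we will fill 2 × (2.8 × CV/25)² barrels per treatment, rounded up, for 80% power at 5% significance. A CV of 40% requires 41. Very small counts will be checked with a t-based power calculation.

Only if the count remains unaffordable after this pilot will we accept wider intervals. We will report each treatment's CV from barrel means, and treat an interval covering both zero and a 25% change as inconclusive.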